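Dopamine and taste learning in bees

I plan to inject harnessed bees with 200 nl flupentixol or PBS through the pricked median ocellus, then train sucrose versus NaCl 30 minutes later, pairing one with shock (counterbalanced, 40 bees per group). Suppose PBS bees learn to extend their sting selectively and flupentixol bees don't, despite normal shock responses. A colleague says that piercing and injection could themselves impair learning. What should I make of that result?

Could the piercing and injection do this? They could certainly stress a bee or blunt its learning, but my PBS bees get the same wound, volume and 30-minute wait, and they learn. To explain the difference, the damage would have to fall much more heavily on the flupentixol group, and the shared procedure gives me no reason to expect that. Uninjected bees would reveal any general cost of injection, but I don't need them for this comparison.

I also wonder whether the drug simply disables the response. Normal sting extension to shock makes sedation or motor failure unlikely. A change in taste perception is less directly excluded, although it would have to largely erase the difference between sucrose and salt, two very distinct stimuli. Counterbalancing handles any built-in bias towards either taste, and I would only need a separate discrimination test to locate the deficit specifically in forming the association.

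So I would read the result as flupentixol impairing aversive taste conditioning, beyond any effect of injection. That supports a role for dopamine signalling, with the usual limit that flupentixol is not perfectly selective. My colleague's concern is already answered by the PBS group.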